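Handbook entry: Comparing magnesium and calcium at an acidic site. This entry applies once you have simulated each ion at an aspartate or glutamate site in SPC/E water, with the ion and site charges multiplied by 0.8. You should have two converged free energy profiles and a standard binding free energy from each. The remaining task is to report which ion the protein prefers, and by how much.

1. Calibrate each ion separately against experimental acetate binding. A shared 0.8 can describe Mg²⁺ acceptably yet underbind Ca²⁺, creating roughly 3 kJ/mol of false Mg²⁺ preference at one carboxylate, despite convergence.
2. Start at 0.80 for Mg²⁺ and 0.85 for Ca²⁺, because coordinated calcium appears to retain more charge. Scale the partner equally and maintain neutrality.
3. Adjust if acetate's standard binding free energy misses the experimental range, since support for 0.85 is limited.
4. Rerun the protein. Credit the site only with selectivity clearly beyond acetate's, which represents an ordinary carboxylate.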